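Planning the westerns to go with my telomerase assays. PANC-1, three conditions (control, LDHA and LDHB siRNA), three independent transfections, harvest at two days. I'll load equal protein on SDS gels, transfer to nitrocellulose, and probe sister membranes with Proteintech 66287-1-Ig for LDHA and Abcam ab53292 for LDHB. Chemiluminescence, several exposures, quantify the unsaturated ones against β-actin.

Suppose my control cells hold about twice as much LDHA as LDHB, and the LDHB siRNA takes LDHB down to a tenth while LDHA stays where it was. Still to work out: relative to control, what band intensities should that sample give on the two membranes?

Each band is normalised to β-actin and then compared with the control on the same membrane. Antibody affinity and exposure therefore cancel, and the twofold excess of LDHA does not enter the calculation as long as each antibody reports its own subunit.

The main possible complication is cross-reaction, since LDHA and LDHB share roughly three quarters of their sequence and both run near 36 kDa. An antibody that recognised them equally would see the total fall from 3 units to 2.1, giving 70% of control. However, 66287-1-Ig is sold as an LDHA monoclonal and ab53292 as an LDHB monoclonal, and there is no particular reason to expect either to behave as a pan-LDH reagent. Slight cross-reaction would change little: at an illustrative 2%, the LDHB band would read about 13% and the LDHA band about 99%. The LDHA siRNA lanes already provide a reciprocal check on specificity.

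The subunits also form mixed tetramers, whose composition will shift after knockdown. SDS dissociates these, so the shift does not affect the amount of each subunit detected.

On unsaturated exposures, the LDHB siRNA sample should therefore give about 1.0 times control on the LDHA membrane and about 0.1 times control on the LDHB membrane.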